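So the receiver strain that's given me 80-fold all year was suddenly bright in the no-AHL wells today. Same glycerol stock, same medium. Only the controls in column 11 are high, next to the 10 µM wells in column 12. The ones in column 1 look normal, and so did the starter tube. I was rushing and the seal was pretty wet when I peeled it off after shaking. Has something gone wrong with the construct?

Your construct is almost certainly fine. The likeliest explanation is that AHL got from column 12 into column 11 on the wet seal, during shaking or as you peeled it off. A mutation or contaminated medium would have lit up column 1 too. Many receivers respond to a few nanomolar, and just 0.2 µL of 10 µM in a 200 µL well gives 10 nM.

These are the routes I'd consider, in order:

1. Liquid bridged the wells under the seal. Use 100 to 150 µL per well, shake more gently and press the seal down around every rim. Spin the plate briefly, around 500 g for a minute, before peeling slowly. If you read straight after peeling, the transfer either happened earlier or carried bright cells across, since new reporter takes time to appear.
2. A tip or splash carried AHL over during setup. Fill the controls first, work from low to high concentration and change tips.
3. Light from column 12 leaked into the neighbouring readings. This is mainly a problem with luminescence or clear plates, and is unlikely if this layout has worked before. Black-walled plates reduce it.

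If you still have the plate, move some of column 11 into a clean one, well away from anything bright, and reread it. If the signal disappears, it was optical. If it stays, the cells really are bright, and patchy values down the column would further suggest droplets.

Then repeat from the same glycerol stock, leaving an empty column between the controls and the high doses, and grow a no-AHL culture in a separate tube. I'd only streak out and sequence if that tube came up bright too.

For today's data, exclude column 11, note why, and use column 1 as your baseline. Other low-dose wells could have been hit as well, so rerun the plate if you need an EC50 or detection limit from it.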